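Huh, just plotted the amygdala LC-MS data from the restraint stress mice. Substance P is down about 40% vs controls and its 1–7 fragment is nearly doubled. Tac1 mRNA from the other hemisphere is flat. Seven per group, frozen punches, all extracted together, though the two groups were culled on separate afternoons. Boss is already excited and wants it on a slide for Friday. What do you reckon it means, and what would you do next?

It could be increased substance P release followed by cleavage. Stress is known to release it in the amygdala, and less parent with more 1–7 and flat Tac1 fits faster turnover. However, it fits post-mortem cleavage too. Substance P breaks down even in promptly frozen brain, as peptidases act until it freezes and probably resume on thawing. Treatment is confounded with cull day, so slower dissection or warmer punches on one afternoon could give the same pattern. Extracting everything together doesn't remove that.

Before Friday, check the times from death to freezing and the injection order. Then look in your existing data at other parent and fragment pairs, and at degradation markers such as stathmin fragments. Widespread breakdown in the stressed group suggests handling, whereas a selective change favours biology. Plot the fragment to parent ratio for each mouse, too.

I'd show it as preliminary, with individual points, titled "Lower substance P and higher SP 1–7 after restraint", and state the separate cull days on the slide.

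Next, repeat with the groups interleaved on the same afternoons, controls kept away from the restraint room and a fixed dissection time. Inactivate the peptidases before freezing by heat stabilising each brain at 95 °C, starting within a minute of decapitation. Add labelled standards for both peptides. If it holds, NK1 receptor internalisation or microdialysis would test release, which tissue levels alone can't establish.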